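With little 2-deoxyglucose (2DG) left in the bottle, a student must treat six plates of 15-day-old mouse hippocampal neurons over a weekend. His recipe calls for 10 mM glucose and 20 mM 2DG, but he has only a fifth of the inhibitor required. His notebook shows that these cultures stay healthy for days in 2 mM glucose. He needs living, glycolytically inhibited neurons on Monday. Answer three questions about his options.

Most people would first dilute both sugars to 2/4 mM.

1. Will that preserve survival? Probably not. At this ratio, death tends to climb as glucose drops, despite less inhibitor.
2. Does his notebook establish safety? No. Glucose that sustains untreated neurons can fall short once 2DG competes.
3. What should he do? He should treat fewer wells at 10/20 mM, which can spare viability. Because thresholds are poorly established, he should compare dead-cell fractions at 10/20, 5/10 and 2/4 mM against same-glucose mannitol controls before economising.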